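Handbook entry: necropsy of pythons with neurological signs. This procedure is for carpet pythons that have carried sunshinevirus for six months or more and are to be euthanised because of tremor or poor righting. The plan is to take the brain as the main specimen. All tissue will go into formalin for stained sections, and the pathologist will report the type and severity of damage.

1. Confirm the test requested. Brain is a poor choice when the test is virus culture, because after months of infection it yields nothing routinely, whereas high-load oral-cloacal swabs and often liver and kidney do. This job calls only for stained sections, so nothing has to grow.
2. Remove the brain whole, including the hindbrain, because this organ has the most consistent lesions.
3. Fix it promptly in ten volumes of 10% neutral buffered formalin to preserve its structure.
4. Submit the brain for histology as planned.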